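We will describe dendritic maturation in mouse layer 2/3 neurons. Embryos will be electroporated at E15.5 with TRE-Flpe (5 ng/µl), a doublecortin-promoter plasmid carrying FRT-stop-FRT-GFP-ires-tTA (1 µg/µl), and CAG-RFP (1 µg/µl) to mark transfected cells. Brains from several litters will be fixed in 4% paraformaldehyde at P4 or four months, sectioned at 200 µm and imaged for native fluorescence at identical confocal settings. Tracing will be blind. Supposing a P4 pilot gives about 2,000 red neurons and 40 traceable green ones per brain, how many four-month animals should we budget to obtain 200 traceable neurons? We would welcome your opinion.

This labelling system relies on weak leakage from TRE to supply enough Flpe to remove the stop cassette in a few cells. Those cells make GFP and tTA, and tTA drives more Flpe, which opens the remaining reporter copies. The feedback only increases recombination, however. Transcription of GFP and tTA still depends entirely on the doublecortin promoter, which is active in migrating and immature neurons and largely shuts down in cortex over the first few postnatal weeks.

At P4 that promoter is still working, which explains the good pilot. By four months it will have been essentially silent for about three months, while GFP turns over in roughly days. Might continued leakage recruit extra cells over that time? It could remove more stop cassettes, but an opened reporter with an inactive promoter still gives no useful fluorescence. General loss of plasmid expression is a lesser concern, because postmitotic neurons do not dilute their plasmids and CAG expression commonly lasts for months. You should therefore find plenty of red neurons and few or no traceable green ones.

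The pilot suggests 200 divided by 40, or five animals, but that yield does not carry over to adults, and no practical number of animals will deliver 200 neurons with this construct. Anti-GFP staining is unlikely to recover complete arbors from so little protein, and the red population will probably be too dense to trace reliably.

I recommend replacing the doublecortin promoter with CAG, giving CAG-FRT-stop-FRT-GFP-ires-tTA, and using that construct at both ages. Measure the yield in two or three adults before committing the full cohort. If it remains near 40 per brain, five successfully electroporated animals would suffice arithmetically, and roughly seven or eight across several litters would allow for losses.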